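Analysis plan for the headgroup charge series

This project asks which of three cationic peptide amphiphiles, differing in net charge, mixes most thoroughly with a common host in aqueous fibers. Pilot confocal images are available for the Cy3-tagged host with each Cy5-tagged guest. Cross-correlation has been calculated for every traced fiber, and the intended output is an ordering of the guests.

Every pair will also be imaged with its dyes interchanged, and the assignments will be analyzed separately. Label bias cannot be presumed to cancel, because interchange can alter correlation means and distributions even at 5 mol% far from the β-sheet segment. Imaging will be excluded from ranking if interchange reorders guests or produces shifts comparable to their differences. The final, qualitative order will require agreement between two measurements on unlabeled fibers: departure of circular dichroism from the composition-weighted pure signals, and convergence of host and guest hydrogen/deuterium exchange kinetics.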